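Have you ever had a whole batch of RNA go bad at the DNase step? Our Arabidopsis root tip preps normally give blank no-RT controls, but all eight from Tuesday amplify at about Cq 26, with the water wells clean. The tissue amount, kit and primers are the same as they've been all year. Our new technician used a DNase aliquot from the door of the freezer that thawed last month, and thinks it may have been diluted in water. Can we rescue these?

Yes, these should be rescuable. DNase failing across a batch is a familiar problem, and that aliquot is the likely cause, since thawing and dilution in water can both cost it activity. Leftover genomic DNA doesn't harm the RNA.

Discard the aliquot and re-treat the RNA with fresh enzyme in its own buffer. With TURBO DNA-free, use 1 µl of enzyme for up to 10 µg in 50 µl, give it 30 minutes at 37°C, then add the inactivation reagent. Ordinary DNase I followed by a small-volume column cleanup also works, and suits dilute samples. Avoid heat inactivation without EDTA, because magnesium fragments hot RNA.

Try one sample first, running treated and untreated RNA directly in the qPCR. If the signal disappears, treat all eight alike, requantify and make new cDNA. Aim for no-RT wells that are blank or about ten cycles behind the +RT. Check integrity on a gel or Bioanalyzer too, in case the water wasn't RNase-free.

If Cq 26 persists, treat again with a different lot, and run a mock RT without RNA to check for contaminated reagents, which your qPCR water wells wouldn't reveal. Re-extract only if the RNA is degraded or too scarce.

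It's worth replacing the other enzymes from that thaw, and showing your technician how to dilute DNase in its buffer just before use.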